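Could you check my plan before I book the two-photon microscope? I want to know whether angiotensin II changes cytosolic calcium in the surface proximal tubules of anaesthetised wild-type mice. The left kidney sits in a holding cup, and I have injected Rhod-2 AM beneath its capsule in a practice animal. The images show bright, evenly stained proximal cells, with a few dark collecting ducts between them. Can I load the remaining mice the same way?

Injecting under the capsule is the usual first choice, and it suits your experiment. That route fails when the target is the collecting duct, which stays almost unlabelled even with an anion transport inhibitor and needs dye delivered by tubular or interstitial micropuncture. You are measuring proximal tubules, which load well from beneath the capsule, as your images show. The dark ducts therefore do not affect your question. Keep your injection, allow about 30 minutes for de-esterification, and compare background-subtracted F/F₀ before and after angiotensin II against vehicle controls.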